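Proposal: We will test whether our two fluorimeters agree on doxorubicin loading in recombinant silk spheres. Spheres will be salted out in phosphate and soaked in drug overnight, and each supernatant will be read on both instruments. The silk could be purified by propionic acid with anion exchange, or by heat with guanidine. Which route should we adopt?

Review: Choosing a purification ahead of an assembly step gives me pause, since a protein's past treatment can affect the surface it builds. Here, acid-extracted silk that skips guanidine can form spheres about twice as negative, loading roughly 1.7 times as much doxorubicin, although it is less negative in solution. Altered folding probably contributes.

That would mislead you if you were predicting loading from the stock. Your question, however, is whether two instruments agree about the same liquid. Whatever the spheres take up, both fluorimeters receive the same remainder, so the route cannot create a disagreement.

Use whichever purification is convenient. Incubate 1 mg of spheres in 1 ml of 25 µg/ml drug, and for each instrument calculate loading as the fall in concentration times volume, divided by sphere mass.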